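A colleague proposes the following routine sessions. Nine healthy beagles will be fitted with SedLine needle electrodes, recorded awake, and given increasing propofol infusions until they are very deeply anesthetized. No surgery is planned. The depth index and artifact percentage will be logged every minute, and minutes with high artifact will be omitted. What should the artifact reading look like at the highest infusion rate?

Heavily suppressed canine EEG can carry either a high or a low SedLine artifact reading, even with quiet muscles. With propofol, expect an average of about 5% or less at peak suppression, below the awake figure. Sevoflurane averages well above its awake figure, although the drug is only one possible reason for the difference.

A clean-looking log will therefore not show that these dogs escaped heavy suppression, and a flagged minute need not reflect movement. Amend the plan to capture the raw waveform, suppression ratio and muscle activity, and consult all three before grading depth or omitting a minute.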